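Dear student,

Seeing a memory gene signature score highest in every B cell, you might decide that they are all memory cells. Yet naive cells can give that result too. Each score has control genes subtracted from it, and badly matched controls give some signatures a head start. Raw scores can't rank things that start from different zeros, which brings me to your protocol.

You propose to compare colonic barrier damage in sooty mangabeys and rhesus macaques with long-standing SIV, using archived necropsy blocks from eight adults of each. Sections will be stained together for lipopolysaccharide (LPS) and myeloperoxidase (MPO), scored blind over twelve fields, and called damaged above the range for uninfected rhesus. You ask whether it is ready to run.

Your two species resemble two signatures, and resident cells and retained material could give either a head start. There is a precedent. Healthy African green monkeys outstain healthy rhesus for both markers, reaching the levels of some chronically infected ones, yet have intact epithelium and scarcely any LPS in distant nodes. Mangabeys are natural SIV hosts too, but that doesn't establish that they share this baseline. It is only a suspicion. If they do, your cutoff will report damage in sound tissue.

Before running it, add uninfected mangabey colon to the same batch as your uninfected rhesus. That should show whether the starting points differ. Express each species' result as change from its own baseline, relative to variation between animals, with the infected rhesus as your positive control. Add claudin-3 to measure the fraction of epithelial length broken, and stain axillary nodes for LPS and E. coli. Call a mangabey's barrier failed only if a rise is accompanied by breaks and spread beyond the gut.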